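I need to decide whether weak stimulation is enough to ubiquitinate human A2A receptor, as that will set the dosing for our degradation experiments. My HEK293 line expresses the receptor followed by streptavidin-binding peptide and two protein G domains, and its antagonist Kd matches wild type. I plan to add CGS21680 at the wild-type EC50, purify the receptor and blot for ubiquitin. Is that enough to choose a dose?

An A2A receptor can bind antagonist normally and still signal poorly. With your C-terminal cassette, expect to need roughly twenty times more agonist for a half-maximal cAMP response, so a blank blot could mislead you. Rebuild with the cassette at the N-terminus, which tolerates it although it is short and has no signal peptide. Run full cAMP curves on about three clones and untagged controls of similar Bmax. Choose doses once EC50(tagged)/EC50(untagged) is near one and the maxima agree, then confirm any ubiquitination on untagged receptor.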